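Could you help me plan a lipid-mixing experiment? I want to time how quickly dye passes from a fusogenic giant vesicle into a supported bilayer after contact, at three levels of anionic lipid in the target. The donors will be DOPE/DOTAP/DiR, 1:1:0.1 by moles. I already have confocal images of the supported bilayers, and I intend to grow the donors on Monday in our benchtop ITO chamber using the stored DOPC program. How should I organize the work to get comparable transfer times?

Grow the donors at 3 ± 1 °C for three hours, or you will probably have none to time. Your DiR is abundant enough to alter lipid packing. The blend is lamellar in the cold, but its bilayers can become linked by 20 °C, which probably prevents swelling. Plasma treatment and a stronger field will not rescue an uncooled run.

Use nitrogen-plasma-cleaned slides and 150 mM sucrose, and raise the amplitude stepwise from the DOPC value in cold pilot runs. Check each harvest in osmotically matched glucose on avidin-coated glass, accepting only vesicles that settle within 30 minutes at 20 °C. If none do, measure the real chamber temperature first. The 3 °C target is a practical value that has not been shown to be optimal.

Then add donors to your bilayers at room temperature and record the time from contact to half-maximal dye transfer. Split every batch across all three targets. Keep the interval since warming constant, because the nonlamellar structures appear metastable and differences in thermal history could confound your comparison.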